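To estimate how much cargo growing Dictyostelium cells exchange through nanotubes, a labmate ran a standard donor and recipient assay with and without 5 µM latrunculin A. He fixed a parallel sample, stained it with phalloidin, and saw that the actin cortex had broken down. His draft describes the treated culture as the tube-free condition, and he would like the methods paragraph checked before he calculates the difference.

The description "tube-free" is unsupported. Dictyostelium forms nanotubes in 5 µM latrunculin A, and switching to 10 µM latrunculin B would raise their number to around 25 times normal. Microtubules may sustain them when actin is disrupted. His stain cannot settle the matter, because fixation damages tubes and actin labelling turns patchy under latrunculin.

The control should be 50 µM cytochalasin D. Support for it is still narrow, so he should verify it in four DMSO-matched cultures containing no drug, cytochalasin D, 10 µM latrunculin B, or the two together. He should incubate for 20–60 minutes at 22 °C and, without washing, collect live stacks using brightfield or a freshly added membrane dye.

For each culture, he should calculate 100 × tubes / cells. Latrunculin alone should give plenty, while cytochalasin should leave practically none, even in the mixture. Only then should he take vehicle transfer minus cytochalasin transfer. That difference may include effects on engulfment and motility, so the draft should label it cytochalasin-sensitive.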